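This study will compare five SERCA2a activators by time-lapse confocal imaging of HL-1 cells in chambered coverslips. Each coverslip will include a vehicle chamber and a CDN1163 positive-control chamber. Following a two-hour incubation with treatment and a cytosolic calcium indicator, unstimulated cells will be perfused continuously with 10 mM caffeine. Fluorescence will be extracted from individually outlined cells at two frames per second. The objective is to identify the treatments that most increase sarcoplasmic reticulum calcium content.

Amplitude (ΔF, peak minus baseline) will be expressed as a percentage of the same-coverslip vehicle mean. CDN1163 will confirm responsiveness only, because it can extend half-decay from seconds to tens of seconds, inflating area and possibly amplitude. SERCA activation need not cause this, and reduced Na⁺/Ca²⁺ exchange is suspected but unproven.

Three-minute recordings will establish the extent of slowing in this setup. Every cell's time from peak to baseline + ΔF/2 will be measured. Chambers averaging over twice the vehicle time, a provisional threshold, will be reported as confounded and left unranked.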